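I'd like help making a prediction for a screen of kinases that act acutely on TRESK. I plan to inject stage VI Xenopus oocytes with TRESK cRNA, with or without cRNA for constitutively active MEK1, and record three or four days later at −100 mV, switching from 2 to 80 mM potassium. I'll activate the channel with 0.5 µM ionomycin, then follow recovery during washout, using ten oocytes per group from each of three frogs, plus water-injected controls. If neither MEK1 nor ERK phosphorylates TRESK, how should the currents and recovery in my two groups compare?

Ionomycin activates TRESK through calcineurin, and recovery reflects rephosphorylation, so an irrelevant kinase should change nothing. However, active MEK1 drives stage VI oocytes into meiotic maturation through ERK and Cdk1, and three days is ample. Maturation internalises many membrane proteins, remodels calcium signalling and changes numerous kinase activities. Your groups would therefore be in different cell states, which water-injected controls cannot correct. Look for the white spot at the animal pole, and test acute action by injecting active kinase protein shortly before recording.

Expect the groups to differ even without direct phosphorylation. The MEK1 oocytes will probably have smaller TRESK currents, may deteriorate, and could show recovery altered in either direction.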